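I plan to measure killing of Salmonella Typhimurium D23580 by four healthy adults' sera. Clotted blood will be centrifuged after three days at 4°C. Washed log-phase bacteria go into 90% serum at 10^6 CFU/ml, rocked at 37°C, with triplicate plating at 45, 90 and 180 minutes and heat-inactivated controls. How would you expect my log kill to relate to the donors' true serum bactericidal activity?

My first thought is whether three days on the clot could use up complement, since killing of D23580 needs both antibody and an intact complement cascade. Antibody will be stable over that period. Complement is more labile, but its spontaneous turnover and proteolysis are slow at 4°C, and most clotting-associated activation happens early, as it would in any serum preparation. Activation fragments may rise noticeably while most of the functional protein remains.

How much loss would matter? With 90% serum and only 10^6 bacteria per ml, there is a considerable reserve of complement. As a rough estimate, half or more of the activity would have to disappear before the final kill changed substantially, and I would expect much less loss from refrigerated healthy blood. Some sera do activate the classical pathway strongly in the cold, but that is mainly associated with cryoglobulins or hepatitis C and is unlikely in these four donors.

I also wonder about material leaking from the cells. Haemolysis could supply iron, and leukocytes could release proteases or antibacterial proteins. Three refrigerated days should produce only modest leakage, however, and serum has abundant protease inhibitors. Extra iron would not readily rescue bacteria from membrane attack, and the heat-inactivated controls would reveal substantial heat-stable inhibition of growth. I would only be concerned by a grossly haemolysed tube or one that had accidentally frozen.

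So I expect your log kill to be a good measure of each donor's bactericidal activity, matching promptly separated serum to within ordinary assay variation, roughly a few tenths of a log. Any slight slowing would be most visible at 45 minutes and should matter little by 180. Typical adult sera should give roughly one to three logs of killing by then, while the heated controls grow. Once separated, the serum should be assayed promptly or stored at −80°C.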